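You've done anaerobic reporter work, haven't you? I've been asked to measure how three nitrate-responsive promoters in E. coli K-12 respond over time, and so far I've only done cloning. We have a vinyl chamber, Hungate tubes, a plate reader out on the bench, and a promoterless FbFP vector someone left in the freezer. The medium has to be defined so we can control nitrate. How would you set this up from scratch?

I haven't done bench work myself, but I'd grow the cultures in Hungate tubes and read withdrawn samples on the bench. FbFP needs no oxygen to fluoresce, and sampling avoids having to keep a plate anaerobic.

Sequence the freezer vector first, checking for a ribosome binding site and which FbFP it carries. If it is EcFbFP or PpFbFP, I'd swap in iLOV. When strongly expressed in minimal medium, especially on glycerol, those two can give falling fluorescence per OD from a steady promoter, partly through degradation. Clone each promoter with all its known FNR and NarL/NarP sites, usually 300 to 500 bases upstream. Include the empty vector for background and a constitutive promoter as a positive control. Check your strain too, since some MG1655 stocks lack fnr.

Use MOPS minimal medium with 0.4% glucose, which supports growth without nitrate, plus about 1 µM each of molybdate and selenite. Glycerol with 40 mM fumarate is a slower alternative if glucose represses your promoters. Sparge medium and stocks with nitrogen, and leave plastics in the chamber for two days.

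Grow three independent colonies per construct anaerobically overnight without nitrate. Dilute to OD600 0.02 in paired 10 mL tubes at 37 °C. At about 0.15, inject sodium nitrate to 10 mM into one and anoxic water into the other. Take 0.4 mL with a nitrogen-flushed syringe at 0, 15, 30, 60, 90, 120 and 180 minutes. Later, try 1 mM too, because some promoters peak at low nitrate, though cells consume it quickly.

Put samples on ice with chloramphenicol at 100 µg/mL, or another translation inhibitor if the vector confers resistance. Wash in PBS and read 200 µL in black clear-bottom plates, measuring OD600 and fluorescence at 450 nm excitation and 495 nm emission with fixed gain. Plot fluorescence per OD minus the matching empty vector value.

Pilot one promoter with the controls first, because FbFPs are dim. Check that the constitutive control tracks a matching GFP version aerobically in your medium, and confirm one anaerobic time course against mRNA, since even iLOV's accuracy is uncertain there. If the signal is too weak, use superfolder GFP and let the arrested samples mature in air for an hour or two. For responses within minutes, or rapid shutoff, use RT-qPCR.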